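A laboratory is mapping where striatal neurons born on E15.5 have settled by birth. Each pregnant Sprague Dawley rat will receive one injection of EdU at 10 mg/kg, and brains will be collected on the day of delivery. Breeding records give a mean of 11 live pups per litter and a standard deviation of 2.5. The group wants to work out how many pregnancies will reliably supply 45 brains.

Each birth count is the litter a dam would normally deliver, reduced by any treatment losses. Its mean is therefore L × r, the untreated mean times the fraction retained. EdU above roughly 25 mg/kg can push r below one, which would call for a lower dose. At the 10 mg/kg used here, litters are little affected and neurons remain clearly labeled, so the ordinary mean of 11 stands.

Summing n independent litters gives mean 11n and standard deviation 2.5√n. Roughly 95% assurance requires 11n − 1.645 × 2.5 × √n ≥ 45, which five pregnancies satisfy.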